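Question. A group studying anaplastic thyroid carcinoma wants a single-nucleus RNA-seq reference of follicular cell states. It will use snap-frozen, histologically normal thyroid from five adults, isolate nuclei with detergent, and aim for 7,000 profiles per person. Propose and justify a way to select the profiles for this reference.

Model answer. Selection usually involves a fixed mitochondrial threshold, and any fixed threshold biases a survey if some real class habitually falls beyond it. For nuclei, such a class can arise when tissue is dying in the body. In anaplastic carcinoma it can contain much of the malignant population, which justifies filtering at about 50% and judging the extra nuclei by clustering and tissue staining.

This reference, however, comes from normal gland, with no necrotic compartment to preserve. Nuclei contain no mitochondria, so high fractions here point to cytoplasmic carryover or damage in preparation. The group should correct ambient RNA, remove doublets, start with floors of about 500 UMIs and 300 genes, and discard profiles above the customary 5% mitochondrial counts.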